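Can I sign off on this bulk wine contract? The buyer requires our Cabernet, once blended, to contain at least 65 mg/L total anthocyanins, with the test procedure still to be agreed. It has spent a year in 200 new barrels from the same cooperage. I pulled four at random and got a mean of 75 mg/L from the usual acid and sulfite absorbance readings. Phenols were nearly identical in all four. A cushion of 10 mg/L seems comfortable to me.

Do not sign yet, because that cushion depends on how well four barrels represent the lot. Anthocyanins found by subtracting sulfite-resistant color can have a between-barrel coefficient of variation (CV) of 30–50% at this age, roughly tenfold that of phenols, even from one cooperage.

Your 95% margin is t × CV/√n. With a provisional CV of 37%, that is 3.18 × 37/2, or ±59%, putting the lot mean anywhere from about 31 to 119 mg/L. Reaching ±15% takes about 26 barrels. Showing that a mean 15% above the limit really differs from it, with 80% power at 5% significance, takes roughly (2.8 × 37/15)², or 48. Retesting the same four cannot substitute.

Before sampling that many or striking the clause, run liquid chromatography or the pH-differential assay beside your current test on a set of individual barrels. They can give CVs of 3–10% in other wines, for unknown reasons. All these CVs have limited support, so calculate your own. Then agree on the assay in the contract, size the sampling for it, and sign if the lower confidence limit clears 65.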